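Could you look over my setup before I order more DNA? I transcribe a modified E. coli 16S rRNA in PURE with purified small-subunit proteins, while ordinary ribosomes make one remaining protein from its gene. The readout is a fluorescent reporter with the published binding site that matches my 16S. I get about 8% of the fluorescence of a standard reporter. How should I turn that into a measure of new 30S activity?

First find out which ribosomes made that signal. Depending on the lab, native ribosomes read supposedly orthogonal Shine–Dalgarno (SD) sites at anything from undetectable levels to roughly 10% of normal. Nobody has established why, and your entire signal fits within that range.

Give native ribosomes alone your reporter and, separately, the standard one. Divide the first output by the second to get leak. Run both with engineered subunits too, and include a blank with no 16S. On your reporter, engineered output over native output is discrimination.

If native output matches the blank, keep your pair. Otherwise, consider putting the pyrimidine-rich complement of the standard strong SD on the reporter and complementing the 16S anti-SD to match. Keep the pairing antiparallel and the start-codon spacing unchanged, and add purified bS1. Leak can fall to background, about 2%, though you must confirm that with your own leader.

Those subunits will also translate other messages, which is acceptable because you only need native ribosomes kept off the reporter. Finally, check that omitting the 16S template leaves only background.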